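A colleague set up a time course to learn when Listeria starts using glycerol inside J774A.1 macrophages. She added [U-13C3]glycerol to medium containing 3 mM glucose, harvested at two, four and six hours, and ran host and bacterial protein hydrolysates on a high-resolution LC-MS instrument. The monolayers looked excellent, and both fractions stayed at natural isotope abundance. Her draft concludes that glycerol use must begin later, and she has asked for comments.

The time course cannot support that conclusion. Glycerol reaches the bacteria through the macrophage, and the blank host fraction suggests that it never arrived. In these cells, as little as 2.5 mM glucose can eliminate labelling of both partners without any visible trouble. A better spectrometer cannot compensate for that. Blocked uptake is a possible explanation, but the evidence is thin and the threshold unknown, so matched wells with and without glucose are worthwhile.

She should grow the cells in their usual medium, wash them at infection, and use glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine from then on. The last harvest should stay at about six hours, because prolonged withdrawal harms the host. The repeat needs wild-type bacteria, plus a glucose-fed infection for comparing viability and bacterial counts.

After correcting for natural abundance, she should compare the fractions at each time. Bacterial enrichment clearly above host enrichment would favour direct use. Until then, the draft should call the experiment uninformative about when glycerol use begins.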